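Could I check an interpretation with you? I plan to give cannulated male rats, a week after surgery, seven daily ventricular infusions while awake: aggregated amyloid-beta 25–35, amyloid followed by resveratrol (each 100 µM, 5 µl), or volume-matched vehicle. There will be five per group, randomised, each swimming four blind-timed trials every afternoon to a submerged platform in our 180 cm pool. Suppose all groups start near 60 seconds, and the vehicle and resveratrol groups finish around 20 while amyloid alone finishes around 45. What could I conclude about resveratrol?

I picture the week as one of these rats. It has had seven days to recover from surgery, and each day it is handled, receives a few microlitres into a ventricle and later goes swimming. Because it is infused awake, it carries no anaesthetic into the pool. Over 28 trials, it can learn where to escape.

My first worry is that the cannula or repeated infusions leave it clumsy, so that a long latency means poor swimming. But the vehicle rats undergo the same surgery and receive the same volume, and they reach 20 seconds, as do rats given both compounds. The procedure therefore leaves animals quite capable of the task. Amyloid itself would have to roughly halve swimming speed to explain 45 seconds against 20 over the same route. That would be a conspicuous disability, and I think it unlikely from 0.5 nmol a day. Similar starting times help only a little, since 60 seconds may be the trial limit, but swim speeds, if tracked, would confirm the point.

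I also wonder what the rat's brain encounters when resveratrol follows the peptide each day. Both arrive in the same compartment while any injury is developing, so the benefit could come from protecting neurons or from acting on the aggregates. That leaves the mechanism open without weakening the comparison.

I would conclude that ventricular resveratrol, given alongside amyloid-beta 25–35, largely prevented the impairment in water-maze acquisition, bringing final performance to about the vehicle level. Protection of spatial learning is the likeliest reading, although this schedule does not test reversal of an established deficit.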